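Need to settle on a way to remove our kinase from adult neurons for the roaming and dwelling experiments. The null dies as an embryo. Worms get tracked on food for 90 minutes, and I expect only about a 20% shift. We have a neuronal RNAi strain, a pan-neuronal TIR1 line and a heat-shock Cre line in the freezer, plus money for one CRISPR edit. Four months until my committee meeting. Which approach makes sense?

I'd spend the edit on a degron plus GFP at the endogenous kinase locus and cross in neuronal TIR1, which should take six to eight weeks. Neuronal RNAi is too variable for a 20% shift, and heat-shock Cre isn't neuron specific, leaves existing protein and disturbs behavior.

- Put young adults on 1 mM K-NAA overnight, keep it in the tracking plates, and confirm neuronal GFP loss.
- Test tagged and TIR1-only worms with and without auxin, to expose drug effects and basal degradation.
- Match lawns carefully, since food drives roaming, and run all four groups blind on at least three days.
- Pilot IAA too, with ethanol-matched controls, especially before trusting a weak or absent shift. The two auxins can give different phenotypes, and neither is consistently better.

While the edit is underway, track the TIR1 line to set your sample size. If tagged homozygotes are sick, RNAi is your fallback.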